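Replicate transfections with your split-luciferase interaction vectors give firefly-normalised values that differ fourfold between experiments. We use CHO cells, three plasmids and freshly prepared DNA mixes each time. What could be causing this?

The likeliest cause is variation in the plasmid ratio between your fresh mixes. Split-luciferase signal depends on the amounts of both fusion proteins, whereas firefly follows only its own plasmid, so normalisation cannot cancel the errors. Make one large premix from diluted stocks, pipetting at least 2 µl of each, and freeze single-use aliquots.

Next comes transfection efficiency and cell condition. Halving expression can cut complementation about fourfold while only halving firefly, so even a perfect mix can drift. Seed counted CHO cells from a narrow passage range, transfect at 70 to 80% confluence, and fix the complexing and harvest times.

Detection can also contribute, so use fresh substrate at room temperature, read after a fixed delay, and check that neither signal is near background or saturation.

To separate these, test one frozen premix alongside fresh mixes on three days. If only the fresh mixes vary, preparation is responsible. If both move together, look at the raw counts. Ratios that rise with firefly suggest transfection efficiency, while a shift in just one channel suggests detection.

Include a known interacting pair and a non-interacting pair on every plate, and report results relative to the positive pair, which is more comparable between days. If variation persists, put both fusions on one plasmid with a bidirectional promoter, or make a stable pool.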